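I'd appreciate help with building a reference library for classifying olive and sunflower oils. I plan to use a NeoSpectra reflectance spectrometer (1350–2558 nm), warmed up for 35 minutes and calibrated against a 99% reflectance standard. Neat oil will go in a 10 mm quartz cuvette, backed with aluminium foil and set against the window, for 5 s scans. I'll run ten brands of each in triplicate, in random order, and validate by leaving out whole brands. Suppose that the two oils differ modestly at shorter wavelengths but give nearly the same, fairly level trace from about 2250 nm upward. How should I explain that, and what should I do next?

The detector responds to all returning light, whether or not it has crossed the oil. Light reflected by the foil travels through about 20 mm of oil, while a few percent returns directly from the front surfaces of the cuvette. If nothing survived the trip through the oil, those reflections and other stray light would still give a fairly level trace, identical for every sample.

That is the likely situation above 2250 nm. Oils have intense C–H combination bands near 2310 and 2350 nm, with absorbances of roughly one or more per millimetre. A 20 mm path leaves effectively no light there. Real chemical similarity would produce matching peaks and valleys, so the absence of structure points to saturation. Falling instrument sensitivity near the end of the range may add noise, but would not by itself erase such strong bands.

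The same problem probably reaches shorter wavelengths. The first overtones near 1720 and 1760 nm should also be clipped at this thickness, and the useful unsaturation feature near 2140 nm may be compressed. The modest differences seen elsewhere may be real, since weak bands and band edges still transmit, but they represent only part of the available information. Leaving out whole brands cannot recover the rest.

The level region should be reported as a measurement floor caused by excessive path length, with no implication that the oils are alike there. Before building the library, replace the foil behind a filled cuvette with a matt black absorber: wavelengths where the trace stays unchanged are receiving no useful light from the backing. Then try oil layers of about 0.5 mm for the overtones and 0.1–0.2 mm for the combination bands, using a fixed, reproducible reflector. Choose a thickness at which the wanted peaks are resolved and scale with path length, then collect the brands as planned.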